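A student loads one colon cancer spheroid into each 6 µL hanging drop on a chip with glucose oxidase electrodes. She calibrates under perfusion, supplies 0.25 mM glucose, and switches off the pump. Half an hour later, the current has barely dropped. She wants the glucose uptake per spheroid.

**Why not simply divide current by the calibration slope?**

The electrode senses hydrogen peroxide, whose buildup without perfusion can mask falling glucose.

**How can she tell whether her chip is affected?**

She should add enzyme-free electrodes and spheroid-free drops. Negligible enzyme-free current and accurate evaporation-corrected blanks support ordinary calibration.

**What if peroxide is substantial?**

She should record for hours, multiply background-subtracted current by the remaining volume fraction, and fit a·exp(−kP·t) + c·exp(−kt), measuring the clearance constant kP separately with peroxide alone. Subtracting the enzyme's consumption constant from k gives the spheroid's uptake constant.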